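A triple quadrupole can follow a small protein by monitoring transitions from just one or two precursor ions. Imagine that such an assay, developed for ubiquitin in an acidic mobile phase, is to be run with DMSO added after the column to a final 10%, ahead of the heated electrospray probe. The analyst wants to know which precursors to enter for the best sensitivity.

Precursors optimised without DMSO may no longer be the strongest. For acid-unfolded horse myoglobin and cytochrome c on a heated-source Q-TOF, average charge declines above about 3% DMSO, finishing one to three lower near 15%. Laboratories do not all agree, and this protein and instrument are different, so treat that as a reason to check. Scan the first quadrupole broadly, allowing extra range at higher m/z, with the DMSO feed replaced by plain solvent and then restored, at equal total flow. Enter the precursors that are strongest at 10% DMSO.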